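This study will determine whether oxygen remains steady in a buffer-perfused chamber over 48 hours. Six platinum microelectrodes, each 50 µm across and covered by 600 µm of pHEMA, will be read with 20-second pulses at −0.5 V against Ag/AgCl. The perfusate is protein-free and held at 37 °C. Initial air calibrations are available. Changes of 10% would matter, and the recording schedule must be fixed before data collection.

Current from these electrodes can grow with the number of pulses already delivered, even when oxygen is constant. Reading every two minutes can inflate it by more than half within a day, so a schedule based only on oxygen recovery could create a false trend.

We will therefore cap pulsing drift at E = 5%. With a provisional gain of k = 0.1% per pulse and T = 2,880 minutes, the minimum interval, kT/E, is about 58 minutes. Readings will be hourly.

Because k is poorly established, separate groups of three sensors will first run hourly and two-hourly for 48 hours in air-saturated buffer at 37 °C. The mean magnitude over each pulse's final 5 seconds will be regressed on time, giving k = 100 × slope × interval / initial magnitude. Excessive drift or spread will prompt a longer interval. No pooled correction will be applied, since sensors drift unequally.

Air calibration will be repeated afterward. An apparent oxygen increase matched by a calibration gain will be reported as probable sensor drift.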